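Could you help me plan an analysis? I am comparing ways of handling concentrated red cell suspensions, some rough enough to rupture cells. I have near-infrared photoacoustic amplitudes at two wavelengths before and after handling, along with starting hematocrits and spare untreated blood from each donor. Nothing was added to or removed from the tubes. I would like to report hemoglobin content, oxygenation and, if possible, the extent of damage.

Your tubes keep all their hemoglobin, but expect the photoacoustic estimate to fall about 1% per percent of cells ruptured. It follows intact-cell hematocrit, so use it to estimate damage and assay hemoglobin content separately.

1. Confirm that geometry stayed fixed and your wavelengths straddle 800 nm. Normalize amplitudes by fluence and gain.
2. Solve P = εHb·a + εHbO2·b at both wavelengths, using tabulated extinction coefficients, and set T = a + b.
3. With each donor's starting value T0 and hematocrit H0, calculate lysis as 1 − T/T0 and intact hematocrit as H0·T/T0.
4. Mix spare blood with its own fully lysed, clarified portion to cover 0–30% lysis. Fit estimated against known lysis and correct your results, since heavier damage tends to be overestimated.
5. Report saturation as b/T, where the shared loss largely cancels, and verify it independently.

Supporting evidence is limited to bench work near 50% hematocrit, so compare with spun hematocrits and find your detection limit from replicates. A few percent lysis will probably be invisible.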